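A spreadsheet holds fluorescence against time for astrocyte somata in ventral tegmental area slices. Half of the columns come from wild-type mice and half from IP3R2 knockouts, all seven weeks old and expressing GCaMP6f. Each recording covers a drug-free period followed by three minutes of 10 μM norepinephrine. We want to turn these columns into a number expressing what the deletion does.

Each trace arises when norepinephrine activates α1 receptors, IP3 releases stored calcium, and the indicator brightens. Write this as F(t) = F0[1 + r(t)], where F0 is resting brightness. Rearranging gives the response, r(t) = (F − F0)/F0.

Deleting IP3R2 need not make r zero here, probably because other IP3 receptors remain. Large oscillations can become a plateau about a third as tall. A moving F0 would absorb that plateau, so fix F0 before the drug.

A responder count asks only whether r exceeds four baseline standard deviations. If both waveforms clear that threshold, both score one, and their difference disappears. We therefore need A = max r and S = ∫r dt. Take both over the minute after the whole field rises two standard deviations above baseline, and report knockout-to-wild-type ratios alongside the waveforms.

Those ratios require a real response in the denominator. Laboratories differ inexplicably, from nearly universal wild-type activation to none apparent, so verify yours first. The plateau also rests on limited evidence, so look for it in your own columns.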